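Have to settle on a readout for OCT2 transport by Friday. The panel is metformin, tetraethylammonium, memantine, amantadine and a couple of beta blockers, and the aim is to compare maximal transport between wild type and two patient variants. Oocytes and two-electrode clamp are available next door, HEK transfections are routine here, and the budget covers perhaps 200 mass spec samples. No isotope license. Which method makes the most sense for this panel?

I'd use uptake into transfected HEK cells with LC-MS/MS. It measures transport directly across this panel, but 200 samples won't cover full curves, so spend them on near-saturating concentrations.

1. Use about 40 samples on wild type and empty vector pilots to check timing and signal over background. Start with one minute at 37 °C and stop with three ice-cold washes.

2. Use 144 for six compounds, four constructs including empty vector, two concentrations and three independent transfections. Aim for roughly five and ten times the published Km, around 10 and 20 mM for metformin. Similar rates at both support saturation in each variant.

3. Keep the rest for repeats, and ask whether standards count against your budget.

Subtract empty vector uptake and normalize to protein and surface OCT2, so you can distinguish poor trafficking from slow turnover.

The weak point is memantine and lipophilic beta blockers, whose passive uptake can swamp transport at saturation. Choose atenolol and nadolol if you can.

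If the pilot shows too much background, or a variant won't saturate, use the oocytes for those compounds. Clamp gives cheap full curves and works well for metformin and tetraethylammonium, but lipophilic amines may give tiny currents or block leak, so current alone is a shaky basis for comparing the whole panel.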